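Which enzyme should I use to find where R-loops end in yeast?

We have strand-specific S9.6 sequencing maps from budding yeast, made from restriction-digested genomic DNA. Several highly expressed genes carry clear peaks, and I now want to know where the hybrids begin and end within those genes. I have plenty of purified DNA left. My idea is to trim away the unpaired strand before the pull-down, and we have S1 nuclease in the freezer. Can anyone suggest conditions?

Best answer: Order mung bean nuclease. It removes the displaced strand and cuts the hybrid–duplex junction while leaving the hybrid largely intact. S1 looks suitable because it cuts readily opposite nicks, but it can shift boundaries and give less faithful strand-specific maps. A brief digest is no dependable fix, although other S1 conditions might work.

Incubate your DNA with 5 U of mung bean nuclease in 100 µl overnight at 37 °C. Extract with phenol-chloroform, sonicate to about 250 bp, pull down with S9.6 and make a single-stranded DNA library. Call boundaries where read starts stack up, since sonication also scatters random ends.

That dose is for TaKaRa enzyme and Arabidopsis DNA. With another supplier or DNA load, titrate around it until edges sharpen without known peaks disappearing.

Include an RNase H-pretreated sample, which should lose the signal, and a parallel restriction library. Your new peaks should share its loci and strands, usually be shorter, and end at restriction sites far less often. Each edge will still be an average over your culture.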